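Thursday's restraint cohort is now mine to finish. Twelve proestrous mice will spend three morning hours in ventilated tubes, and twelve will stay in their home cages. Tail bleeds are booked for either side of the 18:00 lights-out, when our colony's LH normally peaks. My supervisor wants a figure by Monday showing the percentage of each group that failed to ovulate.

The standard routine would have me open the ampullae and call every empty, low-LH mouse a failure, but that would also capture mice whose oocytes were shed early and have moved downstream. My percentage could come out too high.

I will dissect between 10:00 and 11:00 on Friday, keeping both oviducts whole and making sure the home-cage mice have bulging ampullae with cumulus masses. Any tube without ampullary oocytes gets opened from end to end with fine needles in buffered saline. I will write down each oocyte's location and mark damaged specimens.

The figure needs three categories: ampullary oocytes, oocytes further down, and none found in two fully searched tubes. Only the last counts as no ovulation detected by Friday morning. Surge status goes alongside, with the cutoff at our proestrous morning mean plus three standard deviations.

Downstream cases will probably be a minority and may be absent, as the evidence is sparse and cohorts vary. I will label any "apparently early" until a cohort dissected sooner confirms the timing.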